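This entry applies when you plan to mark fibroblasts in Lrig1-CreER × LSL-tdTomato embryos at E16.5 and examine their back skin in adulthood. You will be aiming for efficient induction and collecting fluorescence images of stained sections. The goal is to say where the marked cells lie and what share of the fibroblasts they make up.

Most people would first count the upper dermis and check that the reticular layer is blank. That check rejects good animals, because an efficient trace also reaches the dermal sheath, reticular fibroblasts and occasional Sca1+ cells among the adipocytes.

1. Inject pregnant females intraperitoneally with 25 μg/g tamoxifen at E16.5. This is one way to induce efficiently.
2. Raise about three mice of the same genotype that are never induced. They are your negative control, since deep tissue in an induced mouse carries label.
3. Match age and hair cycle stage at harvest, because far more fibroblasts express Lrig1 in anagen than in telogen.
4. Stain for PDGFRα, adding Sca1 for lower dermal cells. Dlk1 protein disappears after birth, and CD26 marks too many telogen fibroblasts to identify papillary cells.
5. For each mouse and every compartment, divide tdTomato+ PDGFRα+ cells by total PDGFRα+ cells. Separate sheath from reticular fibroblasts, because label accumulates in the sheath.
6. Keep animals with deep label, and credit your induction only with the excess over the never-induced value in each compartment.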